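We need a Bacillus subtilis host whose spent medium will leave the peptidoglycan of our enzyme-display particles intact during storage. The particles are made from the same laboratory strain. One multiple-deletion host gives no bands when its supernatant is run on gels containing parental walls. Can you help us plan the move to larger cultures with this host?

Before scaling up, retest the supernatant on gels containing autoclaved cells of a less cross-linked derivative of your strain, verified by muropeptide analysis. Normal walls can probably be nicked without clearing, and another strain's may be less sensitive still. Cast unstripped and acid-stripped cells separately, since polymer removal can abolish or enhance activity, and include matching parental controls. The only precedent is one enzyme detected on Enterococcus faecalis lacking class A penicillin-binding proteins. Blank lanes cannot prove absence, so also check your particles after storage in the medium.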